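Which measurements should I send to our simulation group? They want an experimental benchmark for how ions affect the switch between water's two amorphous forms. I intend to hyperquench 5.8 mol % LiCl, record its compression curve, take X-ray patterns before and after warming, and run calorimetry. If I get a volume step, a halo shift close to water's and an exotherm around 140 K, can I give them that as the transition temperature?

What catches my eye is 5.8 mol % combined with hyperquenching. That very glass produces all three signatures although it seems only to relax, so your colleagues could end up tuning their model to the wrong process.

Find out whether the dense state has a glass transition of its own. Pressure-anneal it by heating to 175 K under 1.9 GPa, lowering the pressure to 0.15 GPa at 140 K, and quenching to 77 K. Findings vary from lab to lab, so check against pure water handled identically. On the first ambient-pressure scan at 30 K/min, water has a transition around 120 K, ahead of the exotherm. If your solution instead has just one big heat-capacity step, relaxation is favored. A big 140 K step in a rescan is insufficient evidence.

Then take X-ray patterns throughout warming, to distinguish steady drift from water's jump through two coexisting halos. Broad halos can overlap and conceal a jump, which is why you need both techniques.

If both point to relaxation, send the data as a benchmark for probable relaxation. Supply a polyamorphic temperature if the two states prove to have distinct glass transitions.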